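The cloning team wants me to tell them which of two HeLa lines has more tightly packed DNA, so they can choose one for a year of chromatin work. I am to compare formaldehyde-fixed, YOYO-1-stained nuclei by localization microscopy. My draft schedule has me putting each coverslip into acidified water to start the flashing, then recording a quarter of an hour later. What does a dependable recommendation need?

It needs packing that my preparation hasn't created. Sudden acidified water removes about 40% of nuclear volume despite fixation, so both lines would look too dense, and I can't assume the error cancels between them. Acid that builds over hours distorts much less.

I'll seal both lines in freshly mixed PBS with 10% (w/v) glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Recording can start after three to five hours, when a spare preparation is nearing pH 3.7 and isolated flashes appear. My recommendation will rest on those recordings.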